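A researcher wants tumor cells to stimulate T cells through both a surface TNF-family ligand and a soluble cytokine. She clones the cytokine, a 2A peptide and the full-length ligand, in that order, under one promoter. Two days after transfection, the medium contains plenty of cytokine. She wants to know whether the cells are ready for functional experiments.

**1. Does the cytokine show that both proteins reached their destinations?**

No. The ligand is a type II membrane protein, and in second position it can be nearly absent from the surface despite healthy secretion. She must stain intact cells to find out.

**2. Which arrangement should she prefer, and at what cost?**

She should encode the ligand first, with its signal anchor but no added signal peptide or stop codon, then 2A, then the cytokine with its own signal peptide. Roughly twenty residues remain on the ligand's outer end. They might reduce potency, but failed display is the larger risk.

**3. How can she tell whether that preference holds for her proteins?**

Support comes from just one pair, so she should compare both arrangements against separate plasmids at matched total DNA. After about 48 hours, she should measure surface ligand by flow cytometry and cytokine by ELISA, dropping any arrangement that loses either. Co-culture then tests function, and weak activity calls for an immunoblot for uncleaved product.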